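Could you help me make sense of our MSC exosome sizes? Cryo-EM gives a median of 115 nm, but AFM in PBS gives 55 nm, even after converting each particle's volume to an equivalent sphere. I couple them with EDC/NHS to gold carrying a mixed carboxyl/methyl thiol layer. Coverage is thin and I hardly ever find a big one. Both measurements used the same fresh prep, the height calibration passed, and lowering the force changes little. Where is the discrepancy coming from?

Your surface is the likeliest cause. Hydrophobic methyl regions and direct amide anchoring probably pull membranes flat, and thin coverage with few large particles suggests that the big ones rupture or fail to stay attached. No volume correction repairs that. Small vesicles and protein contaminants also reach the surface sooner. Flattening alone is unlikely, because the volume would have to fall by about 90%.

Put the same prep on poly-L-lysine/glutaraldehyde mica, which tends to keep more vesicles and leave them taller. Treat freshly cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes each with thorough PBS rinses. Image under PBS within a day.

If large vesicles return, the gold surface is responsible, and you can simply switch. If not, scan a buffer-only gold blank and check whether your cryo-EM images contain small, nonvesicular particles that you excluded there but counted by AFM.

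If you need gold, look for flat patches a few nanometers high, using a tight height scale. These indicate rupture, and replacing the methyl thiol with a hydroxyl or oligo(ethylene glycol) thiol may help. If there are none, suspect weak coupling. Activate with fresh EDC/NHS in MES at pH 5 to 6 for 15 minutes, rinse briefly, and immediately add vesicles in PBS for an hour. Exclude Tris, glycine and free protein, and never let the surface dry.

Judge any surface against cryo-EM, since fragments and small survivors can look round. Recalculate sizes from membrane area too, since adsorbed vesicles can lose water while keeping their area. Until the distributions agree, report the cryo-EM median and treat 55 nm as describing only the captured particles.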